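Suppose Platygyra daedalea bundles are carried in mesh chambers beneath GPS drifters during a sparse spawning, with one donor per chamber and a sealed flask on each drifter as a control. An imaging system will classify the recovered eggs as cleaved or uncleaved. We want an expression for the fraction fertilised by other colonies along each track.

Each fertilised egg arises from either incoming sperm or the donor's own, and the images cannot distinguish them. Total fertilisation is therefore F = X + S, where X is outcrossing and S is selfing.

Subtracting the flask value C recovers X only if C = S. Yet this coral can self in mesh while C is zero, so a small F could be entirely S.

Genotyping larvae and candidate parents, mothers included, gives the outcrossed fraction p among sequenced survivors. This estimates X/F, so X ≈ pF. Use that product, or without genotypes report only 0 ≤ X ≤ F.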